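# When a catalytic-dead mutant fails to rescue

In knockdown and rescue experiments, failure of an established catalytic-dead mutant is usually taken to mean that catalysis is required and that other inactive mutants will fail too. Yet a mutant disabled by another route can rescue like wild type. The evidence is a single RNase L mutant.

In RNase L-depleted prostate cancer cells, the nuclease-dead mutant R667A fails to restore suppression of migration or androgen receptor signaling. Y312A, which alters a contact with the activator 2–5A, restores both. Neither shows rRNA cleavage in poly(I:C)-stimulated HeLa cells. The split holds for migration in DU145 and PC3 cells and for androgen-stimulated signaling in LNCaP cells. Whether it extends to other enzymes isn't established.

One guess is that suppression depends on protein interactions that Y312A preserves and R667A disturbs. Alternatively, Y312A could retain weak or selective cleavage in prostate cells, with R667A revealing a real catalytic requirement. The following steps help in either case.

1. **Disable the enzyme by different routes.** Test these mutants beside empty vector, wild type and your catalytic-dead mutant, because this can reveal rescue that the standard mutant misses. Include a single activator-contact substitution such as Y312A, since the double activator-binding mutant K240/274N fails to rescue.

2. **Measure expression and residual activity in your experimental cells.** Check that failing mutants are expressed comparably to wild type. If a rescuing mutant retains activity, choose another variant.

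3. **Remove the catalytic domain.** Start with a fragment that keeps the interaction domain, here the ankyrin repeats, whole. It is working if it reproduces the effect of full-length protein relative to empty vector. When overexpressed alongside endogenous RNase L, residues 1–335 suppress androgen signaling despite lacking the nuclease domain, whereas residues 386–741 increase it. This argues against a catalytic requirement for androgen signaling, but the fragment's effect on migration isn't established. The shorter truncation E265X rescues neither phenotype, so a failing fragment doesn't prove that catalysis is required.

4. **Confirm fragment rescue in knockout cells.** This control excludes help from the endogenous enzyme.

The usual catalytic-dead mutant still belongs in the panel, and one rescuing activator-binding mutant should not overrule it. If differently inactivated mutants all fail, keep a catalytic requirement as your plausible but unproven working model. If one rescues without detectable activity in the same cells, and the catalytic-domain deletion also rescues in knockout cells, conclude that catalysis is dispensable for that phenotype.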